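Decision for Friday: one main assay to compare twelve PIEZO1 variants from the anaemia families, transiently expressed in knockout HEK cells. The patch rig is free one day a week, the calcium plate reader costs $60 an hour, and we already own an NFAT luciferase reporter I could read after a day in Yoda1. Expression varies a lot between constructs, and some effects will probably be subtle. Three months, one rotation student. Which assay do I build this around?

Build it around the calcium plate reader. Run acute Yoda1 curves (about 0.1 to 30 µM) with wild type, empty vector and a known gain-of-function variant such as R2456H on each plate, across three or four transfections. Twenty reader hours would cost $1,200.

Use tagged constructs, adjust DNA to match expression and include a wild-type DNA titration, so you can compare EC50 and amplitude at equivalent expression.

Spend the rig days measuring poke-evoked inactivation in three or four variants, including strong genetic candidates that look normal, because Yoda1 can miss the slowed inactivation typical of xerocytosis. I would make patching the main assay only if the student already patches well, as twelve days is tight.

Skip NFAT, since a day of downstream signalling will blur subtle differences.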